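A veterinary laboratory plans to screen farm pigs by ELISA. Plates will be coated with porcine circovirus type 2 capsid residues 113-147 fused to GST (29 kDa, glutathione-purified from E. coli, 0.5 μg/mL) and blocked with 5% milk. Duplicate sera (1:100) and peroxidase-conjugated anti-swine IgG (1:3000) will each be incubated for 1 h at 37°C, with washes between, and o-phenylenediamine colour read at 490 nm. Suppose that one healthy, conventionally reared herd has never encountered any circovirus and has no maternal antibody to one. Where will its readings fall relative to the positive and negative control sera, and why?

Let's start with what sits in the well: about 26 kDa of GST, a short viral peptide and traces of E. coli protein. This herd has no antibody raised against the peptide, so we need to ask whether its IgG could bind anything else.

The tag makes up most of the coating, so we look there first. The usual GST comes from Schistosoma japonicum, which ordinary farm pigs outside endemic areas never meet, and they are normally tolerant of their own distantly related GSTs. To mimic a positive serum, we would need substantial anti-tag antibody, and these animals have no evident reason to make it.

Next we consider the bacterial contaminants, since conventional pigs do have antibodies to E. coli. However, we are coating with only about 50 ng of affinity-purified protein, assuming 100 μL per well. If contaminants are roughly a few percent, that leaves a nanogram or two, probed with diluted serum on a blocked plate. That could lift the background slightly, but is unlikely to approach a specific response.

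So we expect the herd to read low, around the negative control and well below the positive, because little IgG remains after washing to retain the peroxidase conjugate. A GST-only well would help explain any occasional high reader.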